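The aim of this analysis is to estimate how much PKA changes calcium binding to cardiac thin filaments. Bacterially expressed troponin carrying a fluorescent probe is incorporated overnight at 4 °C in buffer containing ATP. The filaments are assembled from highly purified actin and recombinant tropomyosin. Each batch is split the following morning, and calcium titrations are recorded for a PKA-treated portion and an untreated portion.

The natural first choice is to take the untreated portion as unphosphorylated, and that is correct here. That assumption can fail in freshly skinned muscle, where retained kinases probably phosphorylate incoming troponin overnight and lambda phosphatase is needed just before measurement. These filaments contain only purified proteins, so no tissue kinase is present to use the ATP.

We will therefore proceed without phosphatase. We will fit each titration to the Hill equation, subtract untreated from treated pCa50 within each batch, and report the mean difference with its confidence interval.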